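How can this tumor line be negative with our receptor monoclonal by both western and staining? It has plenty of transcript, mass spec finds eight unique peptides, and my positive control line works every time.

Most likely the line makes a receptor that lacks your monoclonal's epitope. Eight unique peptides are strong evidence that the protein is there. Your control only shows that the antibody recognizes the control line's version.

- Splicing, truncation or mutation could remove the epitope, for example by altering a cytoplasmic tail while sparing the extracellular domain. Map your peptides and RNA reads against the immunogen, then sequence the cDNA across that region in both lines.
- The receptor could be below the antibody's detection limit. Compare its mass spec abundance with your control's, and try a membrane fraction.
- Glycosylation could hide an extracellular epitope, so blot after PNGase F treatment.

The quickest test is a second antibody against a different domain, with both lines side by side. A smaller band suggests a shortened form, while a strong full-size band suggests a mutated or masked epitope, or a small splice change. Confirm any new band by knockdown, and fall back on targeted mass spec if both antibodies fail. Meanwhile, record the result as "epitope not detected".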